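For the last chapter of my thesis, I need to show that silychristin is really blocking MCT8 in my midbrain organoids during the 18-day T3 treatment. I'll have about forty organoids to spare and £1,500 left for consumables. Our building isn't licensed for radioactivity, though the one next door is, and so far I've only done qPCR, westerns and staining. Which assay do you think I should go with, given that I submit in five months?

Go with a short iodine-125 T3 uptake assay next door. It measures transport directly and is sensitive enough for single organoids, whereas qPCR, westerns and staining give only indirect evidence. Prolonged silychristin plus T3 can even raise HR and KLF9 above T3 alone, so don't require a fall as proof of blockade. Ask their radiation supervisor this week whether they're covered for that isotope and whether an authorised user could handle it for you. Get a tracer quote too, as that will be your main cost.

Use eight organoids to find the linear uptake window, trying 5 to 30 minutes. Split the other 32, ideally across batches, between vehicle, 18-day silychristin, acute silychristin and an ice-cold background control. Similar suppression in the acute and 18-day groups would show that the block lasts.

Rinse off the culture medium and incubate at 37°C in protein-free buffer with about 1 nM T3 plus tracer, keeping your usual silychristin concentration in the treated groups. Wash quickly in ice-cold buffer containing BSA, count and normalise to protein. Expect partial inhibition, because other transporters also carry T3. Practise the washes without tracer first.

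During treatment, also freeze medium 48 hours after a complete change for a T3 ELISA, alongside medium from organoid-free wells. Less T3 depletion with silychristin supports blockade and costs no extra organoids. Check that your midbrain organoids measurably deplete T3 without it, and that size and viability match.

If access isn't agreed within a month, run the same uptake design with stable-isotope-labelled T3 and send extracts to a facility with an established thyroid hormone LC-MS/MS method. Check whether you'd need to pool organoids, and avoid developing a method yourself this close to submission.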